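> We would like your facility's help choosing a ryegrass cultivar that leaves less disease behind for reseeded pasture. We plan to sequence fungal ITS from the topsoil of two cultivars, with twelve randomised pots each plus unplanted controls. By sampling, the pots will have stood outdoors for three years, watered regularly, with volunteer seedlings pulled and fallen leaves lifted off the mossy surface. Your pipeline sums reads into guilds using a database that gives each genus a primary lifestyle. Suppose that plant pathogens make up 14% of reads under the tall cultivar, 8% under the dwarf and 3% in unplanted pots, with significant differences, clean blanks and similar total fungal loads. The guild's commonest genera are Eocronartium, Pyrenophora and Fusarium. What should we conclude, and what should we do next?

I need to know what that 14% is made of. A read is assigned to a genus, the genus gets a lifestyle label, and everything labelled plant pathogen is summed. For the total to predict disease after reseeding, those fungi must be alive and able to attack the plants being sown.

Contamination seems unlikely with clean blanks, and randomisation handles pot position. A percentage can rise because other fungi decline, but similar total loads argue against that. So I believe the difference in DNA. The weak step is the label, which says nothing about which plant is the host.

Pyrenophora includes real ryegrass pathogens. Fusarium includes seedling pathogens alongside many harmless soil dwellers, which ITS separates poorly. Eocronartium, as I know from its natural history, parasitises mosses. The database can correctly call it a plant pathogen although it poses no known threat to pasture, and these pots have mossy surfaces that have had three years to develop.

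Could moss produce a cultivar difference, though? A taller canopy might keep the surface shaded and damp, favouring moss or its parasite, while unplanted pots dry out in the sun. Lifting fallen leaves keeps the moss from being smothered and removes some of the litter on which Pyrenophora would persist. Topsoil samples would then collect infected moss fragments. That could give the whole ordering, including the low unplanted value, without any difference in grass disease. I can't tell that it did, because I haven't seen each genus's share, but it is a serious possibility.

I would not recommend the dwarf on these figures, and I'm confident they don't yet show that it leaves less disease. The next step is to split the existing counts by genus and likely host, then repeat the comparison without Eocronartium. If the gap disappears, the survey gives no reason to prefer either cultivar. If it persists among plausible grass pathogens, I would sow the intended pasture seed into soil from each pot and let emergence and seedling disease decide the choice.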